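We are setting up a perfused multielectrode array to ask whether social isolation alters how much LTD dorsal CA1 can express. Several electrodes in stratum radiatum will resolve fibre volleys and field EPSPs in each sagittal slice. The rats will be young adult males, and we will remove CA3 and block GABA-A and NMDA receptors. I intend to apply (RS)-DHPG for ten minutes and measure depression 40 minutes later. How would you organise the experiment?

Spend your slices on a range of concentrations. The standard 100 µM sits close to the dorsal EC50 of about 120 µM and yields around half the available LTD, whichever instrument records it. A housing effect at that concentration could mean altered sensitivity or altered capacity, and extra electrodes cannot separate them. Using 1 mM alone should get you near the maximum, but would not demonstrate a plateau.

1. Cut both groups' slices in the same way and from the same dorsal level. Allocate each slice to one of seven conditions: no drug, 10 µM, 30 µM, 100 µM, 300 µM, 1 mM or 3 mM. Spread each rat's slices across conditions.

2. Make the drug up freshly in recording saline and check its pH. For 20 ml at 1 mM, weigh about 3.7 mg. Reaching that concentration from a 10 mM stock in water would dilute your saline by a tenth.

3. Stimulate at one to ten times threshold before treatment and 40 minutes afterwards. For each electrode, find the gradient of EPSP slope against volley amplitude, then calculate LTD (%) = 100 × (1 − gradient after / gradient before). Average the electrodes to obtain one value per slice.

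4. At the high concentrations, check for fibre damage by confirming that volleys remain stable. In additional slices, check for off-target action by confirming that mGlu1 and mGlu5 antagonists together prevent LTD. Should either control fail at 1 mM, go down to 300 µM and test again.

5. Confirm that the two highest concentrations give similar LTD in each housing group. Fit variable-slope concentration–response curves, allowing for slices that share a rat.

6. Compare maxima and EC50s separately. Read a shifted EC50 as changed sensitivity, and conclude that isolation alters capacity if the maxima differ.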